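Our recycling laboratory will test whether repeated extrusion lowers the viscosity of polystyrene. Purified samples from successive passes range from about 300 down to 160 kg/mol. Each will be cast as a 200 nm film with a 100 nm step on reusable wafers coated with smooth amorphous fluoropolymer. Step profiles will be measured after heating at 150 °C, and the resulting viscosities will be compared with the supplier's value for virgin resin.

These steps widen through both internal shear and sliding along the coating. Above roughly 100 kg/mol, polystyrene's slip length b here plateaus near 300–350 nm, set by monomer size times entanglement length; only short chains give tens of nanometres. With mean thickness h₀ = 250 nm, a no-slip fit would understate viscosity by 1 + 3b/h₀, about fivefold, mimicking degradation. We will therefore anneal matching films on bare silicon, take viscosities from their no-slip fits, and hold those fixed when fitting b on the coating, since broad molecular weight distributions might shift it.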